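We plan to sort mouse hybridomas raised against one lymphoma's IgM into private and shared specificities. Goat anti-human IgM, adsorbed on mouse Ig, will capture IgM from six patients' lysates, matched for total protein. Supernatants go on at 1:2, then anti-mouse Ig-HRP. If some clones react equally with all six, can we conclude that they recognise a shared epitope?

The six tests have more in common than a possible epitope: they all use the same coat. When a sample sticks to a reagent present in every well, it looks broadly reactive, and pre-adsorbing that reagent removes only the reactivities that the adsorbent can catch.

Anti-human IgM can still bind mouse IgM after adsorption, probably because the μ chains resemble each other and the adsorbent is largely IgG. Your conjugate would then give six strong signals for any IgM secretor, and you would report a shared epitope without evidence. Even a truly private IgM antibody would look shared.

So that pattern alone won't support the conclusion. Isotype those clones and include wells without lysate. Repeat the panel with protein G-HRP, which doesn't see IgM, over an F(ab')2 coat, as it would bind intact goat IgG. Lysate-dependent signal across all six then supports a shared target, to be confirmed on purified IgM. Classify IgM clones on directly coated antigen instead.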